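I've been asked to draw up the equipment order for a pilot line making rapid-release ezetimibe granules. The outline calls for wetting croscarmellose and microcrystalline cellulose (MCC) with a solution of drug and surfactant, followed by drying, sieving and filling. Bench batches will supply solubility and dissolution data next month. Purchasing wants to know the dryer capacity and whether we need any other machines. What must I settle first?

My order depends on when the MCC goes in. Loading only the croscarmellose and adding MCC after drying doubles early release over the outlined process, even when solubility looks alike. I strongly suspect the drug gets buried in cellulose as they dry together.

Other labs see the opposite with another drug, so I'll request triplicate dissolution at 10 and 45 minutes for both routes, at matched composition and granule size, plus a dry blend. Unless a simpler option proves equally quick, I'll size the dryer for loaded croscarmellose and order a downstream blender.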